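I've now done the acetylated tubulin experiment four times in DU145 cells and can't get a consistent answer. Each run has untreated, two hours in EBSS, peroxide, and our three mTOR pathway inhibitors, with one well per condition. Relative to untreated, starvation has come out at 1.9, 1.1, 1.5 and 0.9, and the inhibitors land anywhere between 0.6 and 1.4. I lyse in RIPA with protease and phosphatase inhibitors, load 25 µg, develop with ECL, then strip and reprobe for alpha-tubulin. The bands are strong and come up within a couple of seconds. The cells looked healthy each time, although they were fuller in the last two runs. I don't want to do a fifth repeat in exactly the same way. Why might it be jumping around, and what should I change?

My best bet is saturated signal. Bands that appear within seconds from 25 µg are probably outside the linear range, and stripping adds error to the denominator. I would make these changes, in order of priority.

1. Fix the measurement. Run 1, 2, 5, 10 and 20 µg of an existing lysate and choose a load where both signals scale, probably 2 to 5 µg. Replace stripping with duplicate gels or two-color fluorescence.
2. Control density. Confluence can change baseline acetylation, and your fuller runs gave both 1.5 and 0.9, so it may contribute without explaining everything. Seed counted cells and treat at 60 to 70% confluence.
3. Block deacetylation after lysis. Your inhibitors don't cover HDAC6, so add 1 µM trichostatin A, plus 10 mM nicotinamide for SIRT2.
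4. Use three wells per condition, since one odd untreated well shifts every ratio.

Before growing more cells, rerun any leftover untreated and starved lysates from all four experiments on one gel at the lower load. If the ratios converge, the blot was responsible. Otherwise, suspect culture or lysis.

Then test just untreated, EBSS and a positive control (1 µM trichostatin A for four hours). If that control rises strongly and starvation stays flat with tight replicates, there is little effect at two hours, so try a time course before adding back the inhibitors.

If one of those is PF-4708671, a fall in acetylation could be real. Starvation leaves S6K1 inactive and dephosphorylated at Thr389, the form that may support acetylation, whereas this drug leaves it inactive but hyperphosphorylated. The effect is uncertain in DU145, so check across doses whether acetylation and phospho-S6 fall as phospho-Thr389 rises.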